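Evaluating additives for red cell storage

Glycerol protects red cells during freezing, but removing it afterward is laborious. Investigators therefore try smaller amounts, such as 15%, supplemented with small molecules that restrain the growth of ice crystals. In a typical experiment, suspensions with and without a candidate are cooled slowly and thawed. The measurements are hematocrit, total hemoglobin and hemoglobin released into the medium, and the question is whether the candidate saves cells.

Most workers would first combine the ingredients on ice and freeze without delay, reasoning that the additive only has to reach the ice outside the cells. Yet its prior contact with the cells can determine whether it helps or harms. At 110 mM, the aryl glucoside β-PMP-Glc adds some 10–20 percentage points of integrity after 5–10 minutes at room temperature, and subtracts about as much when that period is cold or absent. It may need warmth to enter or interact with the membrane, though this remains a hypothesis.

Begin, therefore, by defining exposure. Take 10 minutes at room temperature as the reference, and examine 0, 5, 10 and 30 minutes under warm and cold conditions. Offset the mixing times to keep exposures exact, and match every treatment with glycerol alone.

Then explore concentration in both directions. A partial dose need not confer partial protection: β-PMP-Glc can be detrimental at 55 mM, and an excess can also be damaging.

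To freeze, induce ice at −5°C, hold for five minutes, and lower the temperature by 1°C/min to −40 or −50°C. Thaw some replicates here to locate the injury, and place the rest at −80°C. Transferring sooner accelerates freezing, which improves the control and may conceal a benefit.

Thaw at 37°C and, expressing hematocrit as a fraction, calculate:

Integrity (%) = 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin]

Select conditions on this value, since ice assays and unfrozen toxicity tests can both approve a harmful treatment. Finally, assay methemoglobin. Free para-methoxyphenol, for example, can preserve membranes while oxidizing nearly all the hemoglobin.

Knowledge of the exposure window is confined to one compound in small samples without glycerol removal. It must be determined afresh for other compounds, cells, volumes and cooling rates. It need not govern extracellular polymers, and it does not demonstrate fitness for transfusion.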